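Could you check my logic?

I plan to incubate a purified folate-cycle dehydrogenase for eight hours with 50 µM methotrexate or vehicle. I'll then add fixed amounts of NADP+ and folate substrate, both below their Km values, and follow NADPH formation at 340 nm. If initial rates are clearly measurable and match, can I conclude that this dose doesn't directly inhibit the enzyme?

Excess substrate won't be concealing competitive inhibition, since both are below Km.

A null result after long drug exposure can arise when a second target offsets the first. In stressed beta cells, eight-hour methotrexate erases the recovery deficit that a final-hour dose reveals, possibly because it also stops NAD kinase enlarging the NADP+ pool. Such masking needs another process feeding the signal. Your cuvette holds one enzyme, with no kinase, and you set the NADP+ pool yourself.

So yes, read it in the ordinary way. Keep the eight-hour incubation, compare replicate rates, and report no detectable direct inhibition by 50 µM methotrexate under these conditions.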